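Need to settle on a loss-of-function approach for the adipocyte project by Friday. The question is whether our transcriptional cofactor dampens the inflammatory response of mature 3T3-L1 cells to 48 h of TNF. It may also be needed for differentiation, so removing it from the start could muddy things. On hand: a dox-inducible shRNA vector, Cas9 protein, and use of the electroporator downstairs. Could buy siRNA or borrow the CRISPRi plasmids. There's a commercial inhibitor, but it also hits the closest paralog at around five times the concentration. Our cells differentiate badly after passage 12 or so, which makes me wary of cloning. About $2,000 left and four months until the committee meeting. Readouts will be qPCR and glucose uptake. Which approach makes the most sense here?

I'd electroporate siRNA into the mature adipocytes. That leaves differentiation untouched, costs no extra passages, and usually lasts long enough for 48 h of TNF.

Buy two independent siRNAs and a non-targeting control, which should leave over half your budget. Differentiate low-passage cells, detach gently around day 6 to 8, and start with 1 to 2 nmol siRNA in 0.5 mL PBS in a 0.4 cm cuvette, at about 160 to 180 V and 950 µF. Replate densely on collagen, add TNF 48 h later, and assay at 96 h. If survival is poor, try reverse transfection with RNAiMAX and 50 to 100 nM siRNA.

In the pilot, confirm protein loss at both ends of the TNF treatment. Check Pparg and Adipoq without TNF, since the cofactor might also maintain adipocyte identity, and measure both basal and insulin-stimulated glucose uptake, since TNF can raise the basal rate.

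If the protein is too long-lived, switch to the inducible shRNA as an early-passage pool, adding dox after differentiation and including a dox-treated control hairpin. Cas9 in preadipocytes removes the cofactor too early, CRISPRi needs more setup, and the inhibitor's fivefold window makes it supporting evidence only.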